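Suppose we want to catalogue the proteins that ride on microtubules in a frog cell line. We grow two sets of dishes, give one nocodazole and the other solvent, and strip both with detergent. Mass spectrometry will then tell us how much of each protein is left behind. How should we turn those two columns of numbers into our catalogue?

You will be tempted to list whatever disappears with tubulin. That assumes a protein which loses its track washes away. Yet the dish still holds nuclei and other structures that it could cling to.

In human U2OS cells, this treatment lowers residual tubulin while dynein, dynactin, BICD2 and LIS1 go up. Your rule would leave out a major microtubule motor. Recruitment to the nuclear envelope is the likeliest explanation, with the shares at kinetochores, cortex and stalled cargo still unresolved.

For frog cells, treat this as a possibility to check. Blot replicate residues from equal numbers of cells for tubulin, the dynein subunit DYNC1LI1 and a histone. The histone controls loading, and falling tubulin shows that the drug acted. Give dynein neither job.

If dynein rises or stays level, your screen is blind to it, so unchanged candidates need following up too. If it falls, you can detect dynein, though other proteins might still relocate.

Then image candidates in four conditions: treated and untreated, each before and after detergent. Enter those that fall and lie along microtubules in the catalogue, and hold the risers for follow-up.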